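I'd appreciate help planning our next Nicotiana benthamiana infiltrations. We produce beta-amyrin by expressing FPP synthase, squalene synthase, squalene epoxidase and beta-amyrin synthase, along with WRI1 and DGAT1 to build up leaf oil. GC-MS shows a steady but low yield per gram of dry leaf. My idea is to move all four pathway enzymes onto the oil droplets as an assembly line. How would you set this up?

I would move one enzyme at a time. Room on droplets appears to be limited, and four fusions competing for it may give much less product than one good fusion. A poor result would also leave you unable to separate crowding from an inactivated enzyme.

1. Rank the substrates by their preference for oil. Squalene and oxidosqualene far outrank the charged diphosphates, making beta-amyrin synthase and the epoxidase your leading candidates. For doubtful cases, subtract solvation free energy in water from that in triacylglycerol, correcting for ionization at cytosolic pH. More negative values favor oil.

2. Make oriented anchors by deleting one arm of a droplet protein's hairpin. Preserve the hinge, including its proline and positively charged residues, or targeting will fail. Attach each at a terminus the enzyme tolerates.

3. Test beta-amyrin synthase in both orientations, leaving everything else in its current form. Do likewise for the epoxidase. Include your present mix as a control, and keep total Agrobacterium density constant.

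4. Next try FPP synthase alone, facing the cytosol, where its substrates are. Leave squalene synthase until last.

5. Look for droplet localization by confocal microscopy. Then treat gently prepared extracts with proteinase K and blot. Exposed cargo should disappear and inward cargo should persist, although protection is only indirect evidence of orientation.

6. Combine only the fusions that helped. Infiltrate each combination, the best single fusion and the control into separate patches of the same leaves, across several plants. Keep a combination only if it beats that single fusion.

7. Blot each fusion alone and in combination. Suspect competition if its level falls, particularly if expanding the droplets recovers some yield.

The approach rests on just two yeast pathways, and other groups' experience is mixed. In leaves, co-anchoring can match or slightly exceed a single fusion, so step 6 is essential.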